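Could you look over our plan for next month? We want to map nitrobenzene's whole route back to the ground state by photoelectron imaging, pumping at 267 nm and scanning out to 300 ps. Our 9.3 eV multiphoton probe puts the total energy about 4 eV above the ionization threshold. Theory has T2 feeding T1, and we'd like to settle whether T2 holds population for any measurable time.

Your 4 eV margin is measured to the lowest cation state, which T2 may not favor. Even with that margin, imaging misses a 4–6 ps step that nitrobenzene shows in solution. Calculations support T2-to-T1 transfer, but relaxation within T1 remains possible.

Add transient absorption with your 267 nm pump and a 340–750 nm probe, at about 10 mM in both hexane and isopropanol. Compare the decay at 340–475 nm with the rise at 575–750 nm, and treat the lifetimes as solution values only.

Should nothing extra appear, fast decay stays plausible. Should bands shift or narrow, try a cooling fit first. Matching rates with unchanging shapes favor a missed intermediate, in which case calculate T2's ionization channels.

Only if those exceed your probe's reach should you seek extreme ultraviolet time to examine high binding energies, as there is no assurance that it will recover the step. For next month, keep the imaging for the singlets and book the absorption run before putting any limit on T2's lifetime.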